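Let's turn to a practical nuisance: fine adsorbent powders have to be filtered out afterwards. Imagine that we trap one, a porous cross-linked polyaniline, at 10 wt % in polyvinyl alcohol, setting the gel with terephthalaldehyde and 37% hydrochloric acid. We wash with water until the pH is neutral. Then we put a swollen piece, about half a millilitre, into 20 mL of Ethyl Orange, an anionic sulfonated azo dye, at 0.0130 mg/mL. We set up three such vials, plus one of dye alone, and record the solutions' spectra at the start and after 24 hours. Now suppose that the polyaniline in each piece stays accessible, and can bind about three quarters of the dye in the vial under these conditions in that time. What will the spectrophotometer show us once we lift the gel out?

We have 0.26 mg of dye per vial, roughly 37 µM. If our reading misled us while the dye-only vial stayed steady, the cause would have to arrive with the gel.

Could it be leftover acid? Ethyl Orange is an indicator, so falling below about pH 5 would start to change its spectrum. However, we washed to neutrality and are putting a small piece into forty times its volume. Dye exchanging onto protonated polyaniline mainly releases chloride, so substantial acidification is unlikely, and a full spectrum would reveal it as a shifted band.

Could the polyvinyl alcohol take up dye itself? Simple sharing with 0.5 mL of gel water removes only about 2.5%. To rival the polyaniline, the matrix would need to concentrate dye roughly a hundredfold, which is unlikely for this small anion in a neutral, swollen gel. A polyaniline-free piece would apportion any modest contribution.

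So we should see the same visible band, near 475 nm, at about a quarter of its starting absorbance in all three vials, perhaps slightly lower. That corresponds to roughly 0.0033 mg/mL remaining. The dye-only spectrum should be essentially unchanged, and the powder should leave with the gel, giving paler, clear solutions without filtration.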